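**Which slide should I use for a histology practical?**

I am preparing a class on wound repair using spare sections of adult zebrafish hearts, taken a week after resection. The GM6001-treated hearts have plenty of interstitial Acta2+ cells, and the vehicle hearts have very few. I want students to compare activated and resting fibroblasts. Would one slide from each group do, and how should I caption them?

Use uninjured and resected hearts carrying a col1a2 reporter, and show postnb or fn1a/b expression within fibroblasts, adding an endothelial marker to distinguish endocardium. Your current pair would mislead twice. Fibroblasts in the vehicle hearts are already activated, inducing those genes without any detectable acta2 increase. Meanwhile, the extra Acta2+ cells that appear with GM6001 do not carry the fibroblast reporter signal. That evidence involves just one reporter, so check a second marker if you can. Caption the treated slide "interstitial Acta2+ cells of undetermined identity", since even "myofibroblast-like" implies an unsupported identity.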